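A microbiologist who recovers few bacteria from macrophages naturally assumes that the macrophages killed them. But the assay bathes the cells in gentamicin, which destroys any bacterium that leaves alive. An isolate that often escapes therefore looks easily cleared.

An immunologist might likewise expect the abdominal macrophages with most surface CD36, a fat transporter, to absorb most fat. In mice, the subset that stains more dimly when chilled takes up more, possibly by bringing stored transporter out when warm. Both workers have counted what is present in one place and taken it for a measure of activity.

**Worked case**

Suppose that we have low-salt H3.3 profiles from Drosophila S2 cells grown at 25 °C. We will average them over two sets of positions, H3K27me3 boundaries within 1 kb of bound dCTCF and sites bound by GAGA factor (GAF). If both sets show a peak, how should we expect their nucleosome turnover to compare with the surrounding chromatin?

Here again, a census stands in for a process, although a census depends on how long its members stay. H3.3 corresponds to the bacteria inside, and eviction to their escape. Frequent exit lowers a count, whereas rare exit could raise one, making slow nucleosomes that favour H3.3 look fast. That explanation is untested, and cannot tell us which sites are affected.

The answer comes from metabolic labelling of new histones. Expect turnover to rise with H3.3 at GAF sites, as it does genome-wide, but to fall below its flanks at the dCTCF boundaries. Keep the sets separate, and plot H3.3, labelling and nucleosome density for each. Take the direction from the labelling, after checking whether sparse nucleosomes account for the dip.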